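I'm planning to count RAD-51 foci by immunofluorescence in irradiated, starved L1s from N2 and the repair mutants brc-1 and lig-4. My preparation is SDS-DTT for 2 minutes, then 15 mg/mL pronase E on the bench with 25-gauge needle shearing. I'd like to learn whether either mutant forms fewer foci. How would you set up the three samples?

Don't assume the N2 digestion time suits the mutants, because underdigested larvae could look free of foci. Strains appear to vary from about 7 to 30 minutes, though only anecdote supports this. Pilot each one blind, using matched duplicate pellets of up to 40 µL on two days. Check a drop every few minutes, starting before 7. When fragments and single cells begin rising, add 900 µL of egg buffer per 100 µL of pronase. Confirm entry with a control antibody. Fix one time, with spot checks, if the pilots agree, and otherwise stop each tube by eye.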